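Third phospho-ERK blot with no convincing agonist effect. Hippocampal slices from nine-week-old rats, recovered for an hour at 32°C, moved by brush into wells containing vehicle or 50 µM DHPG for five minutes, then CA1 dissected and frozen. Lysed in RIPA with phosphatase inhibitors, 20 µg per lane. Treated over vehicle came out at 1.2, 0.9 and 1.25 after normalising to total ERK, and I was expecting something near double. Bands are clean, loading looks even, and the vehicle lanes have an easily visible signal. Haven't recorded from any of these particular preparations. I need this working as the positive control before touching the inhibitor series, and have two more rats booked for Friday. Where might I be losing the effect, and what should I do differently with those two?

I suspect handling has raised basal phospho-ERK and left little room for an increase. Brush transfer and dissection can both activate ERK within minutes, and an hour is a short recovery for biochemistry. Visible vehicle bands fit this, although they don't prove it. Less likely are a missed peak, degraded DHPG or unhealthy slices.

For Friday, I would change these things:

- Recover slices for two to three hours at 30 to 32°C in continuously oxygenated treatment chambers, then add fresh DHPG or vehicle without touching them.
- Isolate CA1 before recovery, or freeze slices immediately after treatment and dissect them over dry ice.
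- From each rat, compare undisturbed vehicle with 100 µM DHPG at two, five and ten minutes. Include a vehicle handled the old way and 1 µM PDBu for ten minutes, pooling two slices per condition.
- Record from a spare slice to confirm healthy responses and acute depression with the same DHPG.

If the old vehicle is much stronger than the undisturbed one, you have your explanation. If PDBu works but DHPG fails in both blot and recording, replace the DHPG. If neither raises phospho-ERK, check slice health and run 5, 10 and 20 µg to exclude saturation.

A reproducible 1.5-fold increase is enough to proceed. If the baseline stays high, try 1 µM TTX during the final hour of recovery.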